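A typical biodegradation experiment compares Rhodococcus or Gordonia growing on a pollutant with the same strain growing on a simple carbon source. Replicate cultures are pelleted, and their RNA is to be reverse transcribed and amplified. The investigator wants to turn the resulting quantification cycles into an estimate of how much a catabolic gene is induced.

A hasty result would read a late quantification cycle as low expression when it might reflect poor extraction. Usable template is roughly the number of transcripts present, multiplied by the fraction released, multiplied by the fraction recovered intact. Both fractions must therefore be high.

Release is limited by the mycolic acid envelope. Steel beads breach it inconsistently and usually leave fragmented RNA, so force sacrifices one fraction for the other. Lysozyme cuts peptidoglycan without shearing, provided enough reaches the wall. Brief, dilute treatments can fail, perhaps because extracellular polymers trap the enzyme, although that explanation is untested.

This points to excess enzyme and ample time. Incubate about 10 mg of drained cells in 100 µL of 40 mg/mL lysozyme at 37 °C for one hour. Detergent is unnecessary.

Recovery then depends on purification. A silica column kit, starting with its lysis buffer, almost always delivers intact RNA, whereas TRIzol generally does not. Remove DNA and confirm distinct ribosomal bands.

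Finally, transcript numbers could shift during that hour, so check small or fleeting responses against cells stabilized at harvest.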